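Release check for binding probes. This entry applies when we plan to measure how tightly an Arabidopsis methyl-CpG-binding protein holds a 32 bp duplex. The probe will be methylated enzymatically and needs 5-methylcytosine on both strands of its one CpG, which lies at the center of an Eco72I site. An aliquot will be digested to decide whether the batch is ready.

1. Digest synthetic top-methylated and bottom-methylated probes beside the batch. Both are partly cut, so surviving probe may still lack a methyl group.
2. Include unmethylated probe, which cuts completely, and fully methylated probe, which almost completely resists, to mark the extremes.
3. Use 1.8 units per pmol, 16 hours, 37 °C and a denaturing gel, which distinguish these states.
4. Divide the batch's cut fraction by the lower hemimethylated cut fraction, because cutting alone undercounts unfinished probe. Release the batch only if this upper limit is within tolerance.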